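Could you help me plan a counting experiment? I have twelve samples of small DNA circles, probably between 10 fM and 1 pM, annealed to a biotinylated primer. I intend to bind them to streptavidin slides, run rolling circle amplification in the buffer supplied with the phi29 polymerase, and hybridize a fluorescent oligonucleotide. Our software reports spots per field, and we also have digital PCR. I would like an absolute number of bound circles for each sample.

Change your amplification mix before you start. In the supplied buffer, each product spreads over the slide as a dim patch with several peaks. Your software will overlook some patches and divide others, so its count will not equal your circles.

Add PEG 4000 to 15% final, which means 15 µl of 50% stock per 50 µl, alongside 1× phi29 buffer, 0.25 mM dNTPs and 0.2 U/µl polymerase. After capture and two washes, incubate in this mix for two hours at 37 °C, sealed and humidified. Wash twice, stain, wash again and image three or more fields at 20×. Expect roughly one bright, round spot for each bound circle. Leave out compaction oligonucleotides, which give far fewer spots and add nothing to PEG.

The best concentration is established for only one slide type, so first try 0, 10, 15 and 20%, judging count, brightness and roundness.

Finally, scale your mean field count to the well area. Divide that by input minus unbound circles, measured by digital PCR across the ligation junction. The ratio should approach one.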